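Anything that you identify only by its contour can be counterfeited by something else with that contour. Take the automatic scoring of pollen, where a stained spot means a viable grain. Some genotypes also carry tiny stained blobs, probably extruded cytoplasm, and the computer counts those as well. The remedy is to measure real grains and blobs, and put a size limit between them. Otherwise, a genotype's quirk is read as better pollen.

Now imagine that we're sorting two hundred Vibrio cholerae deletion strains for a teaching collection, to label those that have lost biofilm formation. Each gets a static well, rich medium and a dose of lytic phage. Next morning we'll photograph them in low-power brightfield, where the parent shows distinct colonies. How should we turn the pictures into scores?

Our spots are dark patches, and we know no more about their contents than the pollen counter does. Our quirky genotypes are the very ones we want. Following phage lysis, strains short of matrix can form aggregates that the parent lacks. Count everything dark, and we may label those strains normal.

So we calibrate on a known matrix-null strain, grown overnight with the same phage, and exclude what it forms. Here we part company with pollen, since these counterfeits tend to be bigger than the real thing. We set a maximum area below the aggregates and above mature parental colonies, test it on reserved wells, and freeze it. Then we sum inverted intensity within the retained objects, and confirm low scorers by staining their matrix.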